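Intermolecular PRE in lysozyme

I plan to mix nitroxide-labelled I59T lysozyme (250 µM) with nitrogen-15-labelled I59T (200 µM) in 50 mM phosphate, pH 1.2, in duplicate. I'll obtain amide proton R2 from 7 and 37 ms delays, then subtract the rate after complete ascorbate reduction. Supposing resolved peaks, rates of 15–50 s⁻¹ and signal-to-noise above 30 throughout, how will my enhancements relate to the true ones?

Amide proton transverse magnetisation decays essentially exponentially during the relaxation delay, and a nearby nitroxide adds a rate, Γ₂, to the intrinsic one. Two intensities determine that decay: R₂ = ln(I₇/I₃₇)/0.030 s. The starting intensity cancels in the ratio, and subtracting the fully reduced rate removes intrinsic relaxation. Any modulation from coupling to the alpha proton also cancels because both states use the same delays.

Could using only two points distort the result? It would if the decay were strongly multiexponential, or if the later peak sank into the noise. Resolved peaks and transient contacts in fast exchange should give effectively single exponentials. At 15–50 s⁻¹, the later peak retains about 64% to 22% of the earlier intensity, so your 30 ms spacing suits these rates. With signal-to-noise above 30, bias from taking the logarithm is negligible. More delays would not appreciably shift the answer.

What remains is random error. The uncertainty in each rate is the quadrature sum of the two fractional intensity errors, divided by 0.030 s. With the weaker peak at a signal-to-noise of 30, this is roughly 1.1–1.3 s⁻¹. The difference between oxidised and reduced rates then carries roughly 1.6–1.9 s⁻¹, falling to about 1.1–1.3 s⁻¹ on averaging duplicates. Stronger peaks will do better.

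Your enhancements should therefore match the true ones within about 1–2 s⁻¹, with no meaningful systematic overestimate or underestimate. Values of around 5 s⁻¹ or more will be clear, while those near 1 s⁻¹ will be indistinguishable from zero for the weakest peaks. Report them with propagated errors as population-averaged intermolecular enhancements at 250 µM labelled protein.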